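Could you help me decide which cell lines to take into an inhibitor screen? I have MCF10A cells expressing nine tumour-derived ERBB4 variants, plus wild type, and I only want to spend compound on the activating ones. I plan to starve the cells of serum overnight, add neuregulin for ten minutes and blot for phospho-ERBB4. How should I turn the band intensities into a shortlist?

Most people would drop every variant whose band matches wild type, but activating variants can give exactly that result after a short pulse. You would lose lines that belong in your screen. Mark those matches "undetermined". Grow them beside wild type for eight days in EGF-free medium with 10% serum, with and without 50 ng/mL neuregulin-1β, which exposes gains the pulse misses. Add S303F as a positive control, then blot phospho-ERBB4, total ERBB4 and actin. Shortlist the variants that reproducibly exceed wild type in either assay, putting those with higher phospho/total ratios first.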